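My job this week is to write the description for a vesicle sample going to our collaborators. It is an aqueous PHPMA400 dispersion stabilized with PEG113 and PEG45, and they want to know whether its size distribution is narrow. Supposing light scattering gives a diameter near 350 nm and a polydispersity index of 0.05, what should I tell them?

I cannot promise uniformity from 0.05. In this system, a blend of spheres and vesicles can read just as low as evenly sized vesicles, so the sample would only have passed a screen. I need to look at several transmission electron microscopy fields for mixed shapes, then fit a vesicle model to small-angle X-ray scattering data. The figure to send is the standard deviation of the mid-membrane radius divided by its mean. I will book both measurements and withhold the word "narrow" until I have vesicles alone and a spread of roughly 15% or less.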